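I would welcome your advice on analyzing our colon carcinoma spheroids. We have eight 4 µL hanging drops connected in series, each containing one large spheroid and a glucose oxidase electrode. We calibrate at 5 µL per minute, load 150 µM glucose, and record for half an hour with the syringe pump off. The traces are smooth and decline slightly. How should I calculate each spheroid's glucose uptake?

What stands out is that you calibrate in moving liquid but measure in four stationary microliters. Your electrodes detect enzyme-generated hydrogen peroxide, and nothing is flushing it away. A slight decline could therefore conceal the loss of more than half your glucose.

Find out first, because some chips show little interference. Put a hydrogel-coated electrode without enzyme in each drop, include spheroid-free drops, and repeat your exact conditions. Shorten the chain, as glucose and peroxide both pass between neighbors. Bracket every run with calibrations to catch peroxide damage to the enzyme. If the added electrodes show little current relative to the glucose signal, and empty drops read properly allowing for evaporation, you can divide by your slope.

If peroxide matters, follow this plan.

1. Record for hours, until the slow tail is clear. Half an hour probably won't resolve two decays.
2. Halt the pump on a solution containing just peroxide, and measure its decay constant, kP.
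3. Derive volumes from drop height and fit V(t) = V0 − Et. Remove background from the current I, then compute y = I·V/V0.
4. Let glucose disappear with rate constant k while feeding a peroxide pool that clears with kP. This gives y = a·exp(−kP·t) + c·exp(−kt). Fit it, using your measured kP to tell the exponents apart.
5. Remove the sensor's share to get kS ≈ k − S/(F·V0), with S your slope and F Faraday's constant. This presumes a thin coating collecting half its peroxide.
6. Compute concentration as C(t) = 150 µM × exp(−kt)·V0/V(t), and uptake as kS·C(t)·V(t).

Expect consistent kP values and lower peroxide wherever there is a spheroid. If an initially rising trace yields complex exponents, regard their real parts as rough rates only.

We are assuming mixed drops, linear sensors, and first-order uptake, while neglecting peroxide breakdown by cells. Support for the reconstruction is limited, so harvest some drops and measure their glucose independently.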